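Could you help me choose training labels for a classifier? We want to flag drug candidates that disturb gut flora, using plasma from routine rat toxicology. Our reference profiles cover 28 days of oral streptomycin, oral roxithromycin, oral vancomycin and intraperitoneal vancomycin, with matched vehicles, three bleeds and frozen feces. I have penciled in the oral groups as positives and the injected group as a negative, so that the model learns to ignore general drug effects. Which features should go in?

Withhold that negative label first. Although the kidneys clear most injected vancomycin, repeated intraperitoneal doses can depress secondary bile acids and hippurate, so your model could learn to ignore the signal you want.

Compare every group with its vehicle, then assay the feces for drug and bacterial composition. If the injected profile resembles the oral ones, with several secondary bile acids down across bleeds, exclude it from the negatives.

Include secondary bile acids and taurine-conjugated primary bile acids as features. A rise in the latter tracks gut exposure more selectively than hippurate, which drops across antibiotics and routes. Flat conjugates cannot justify a negative label.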